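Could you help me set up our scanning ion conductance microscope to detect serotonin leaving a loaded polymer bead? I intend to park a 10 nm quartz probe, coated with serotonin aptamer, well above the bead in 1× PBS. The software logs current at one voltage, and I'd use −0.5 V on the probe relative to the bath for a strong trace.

Choosing the strongest current is customary, but here it risks hiding the release. Such tips respond on the weaker, positive branch. Serotonin increases that current, whereas dopamine, with identical charge, decreases it in dopamine aptamer tips.

Before introducing the bead, park the probe at working height and sweep between −0.5 and +0.5 V in repeated blanks and serotonin standards. Repeat with a scrambled-sequence probe. Confirm the direction and that the change exceeds drift in your microscope. Calibrate (I − I₀)/I₀, with I₀ the blank current, and set the logger to +0.5 V.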